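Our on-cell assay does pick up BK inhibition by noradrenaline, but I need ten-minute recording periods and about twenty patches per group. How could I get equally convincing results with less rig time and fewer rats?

Your biggest saving will probably come from raising baseline activity, because rare openings take a long time to measure and leave little room to see inhibition. I'd make these changes in order:

1. Depolarise the patch until NPo is around 0.2 to 0.5, and favour patches with several channels. Ten times as many independent bursts gives similar counting precision in a tenth of the time. Avoid near-maximal activation, which can hide inhibition.

2. Use a bath with about 140 mM potassium. This holds the cell near 0 mV, removing voltage drift. Low calcium limits contraction but may weaken calcium-dependent inhibitory signalling. Start with the patch at +40 mV (pipette at −40 mV), and check that the effect survives these conditions.

3. Noradrenaline's own calcium rise may be offsetting the inhibition, so try holding calcium high in a few cells. Add 1 µM ionomycin in normal saline with 1.8 mM calcium, wait for steady activity, then add noradrenaline or vehicle on top. Watch unitary amplitude for voltage shifts, and confirm by imaging that calcium rises no further. Adopt this if the effect is clearer, keeping some ionomycin-free recordings to judge its physiological size.

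4. Make each patch its own control. With a local perfusion outlet, try two minutes of baseline and two to three of near-maximal noradrenaline, with washout in a subset. Make the drug fresh with about 100 µM ascorbate, and interleave matching vehicle runs.

5. Analyse the log ratio of treated to baseline NPo in a predefined window that excludes any early calcium-driven burst. If the mean change is 1.2 times its standard deviation, about eight independent pairs gives 80% power.

6. Get more from each rat. Keep tissue cold for a second dissociation, use a fresh dish per application, and run every condition in each animal. Patches from one rat aren't independent, so budget initially for five or six rats with two or three patches per condition, and account for animal in the analysis.

Before using another rat, reanalyse your existing records with one-, two- and five-minute windows. If the scatter barely changes, you can shorten recordings immediately, as far as the response onset allows. If it falls with longer windows, more openings should help.

If variation between cells still dominates, try perforated-patch recording of paxilline-sensitive current. It averages over the whole cell and preserves signalling, so it suits the pharmacology, leaving a small on-cell series to show that the signal reaches channels under the pipette.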